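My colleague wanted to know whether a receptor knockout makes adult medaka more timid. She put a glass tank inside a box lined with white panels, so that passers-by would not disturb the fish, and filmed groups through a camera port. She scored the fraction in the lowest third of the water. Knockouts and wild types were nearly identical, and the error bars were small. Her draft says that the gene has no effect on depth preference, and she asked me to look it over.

Her result applies to fish inside that box. By hiding the room, she may have removed the very thing the knockouts respond to. In zebrafish, an enclosure can make severe bottom-dwelling vanish. That knowledge rests on one gene family, shelter has not been separated from lighting and background, and whether it extends to medaka is unknown. She can find out directly.

My main request is to film both genotypes with the same tank, filled to the same depth, standing uncovered on a table in mid-room. The fish need a wide view, and white walls cannot be assumed to substitute for it. About 400 lux from the ceiling, with a light panel 40 cm behind the tank, is a reasonable start. Trying only wild types outside would settle nothing, since they may be indifferent to a change that transforms the mutants.

Alongside this, she should run an enclosed condition with black sides, a black cover and steady overhead lighting, matched in brightness if possible. Each group of ten gets five minutes to settle and ten minutes of side-view filming. Groups should be new each time or tested in balanced order, and a pilot should determine how many are needed.

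She should also average occupancy of all three thirds for each group. Some mutants gather at the surface only when enclosed, which her scoring could miss. Such a result would not establish boldness.

With the group as the replicate, she can estimate D, the knockout mean minus the wild-type mean, for each arrangement. D(exposed) − D(enclosed) then tests whether the arrangement matters.

If a difference appears, I would compare covered and exposed home tanks, test single fish in a novel tank, measure swimming endurance and repeat with an independent allele. If the intervals exclude a meaningful difference in both arrangements, she can report a negative and name them.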